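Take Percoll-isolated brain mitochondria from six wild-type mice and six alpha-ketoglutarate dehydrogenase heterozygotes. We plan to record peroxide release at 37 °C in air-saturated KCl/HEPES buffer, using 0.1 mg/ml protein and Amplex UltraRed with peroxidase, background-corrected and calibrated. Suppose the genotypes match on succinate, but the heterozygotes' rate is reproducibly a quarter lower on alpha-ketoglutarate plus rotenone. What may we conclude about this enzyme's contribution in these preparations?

Rotenone deserves attention first, because it does more than stop respiration. It traps NADH, which promotes peroxide formation both at the dehydrogenase's own flavin and at the flavin of complex I. The heterozygotes could therefore release less because they supply less NADH to complex I. However, with the main route of NADH oxidation blocked, even half the usual enzyme activity should keep the pool highly reduced. A supply effect is possible, but having fewer peroxide-producing enzyme complexes is the likelier explanation. Complex I will still contribute to the total in both groups.

Air-saturated salt buffer exposes the mitochondria to several times the oxygen found in brain, which can raise absolute rates. Both genotypes receive the same exposure, however, so creating a 25% gap would require them to respond differently to oxygen or buffer, and only on one substrate. Nothing here suggests that. The buffer limits extrapolation to living tissue without undermining this comparison.

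The assay could also distort recovery, since alpha-ketoglutarate reacts with peroxide, while residual Percoll or damaged mitochondria could affect rates per milligram. The keto acid reaction is slow compared with capture by peroxidase and is common to both groups. A general difference in preparation quality or detection large enough to explain the gap should also have appeared on succinate.

The result supports the conclusion that alpha-ketoglutarate dehydrogenase contributes substantially to peroxide release in these preparations when its substrate is supplied and NADH oxidation is blocked, probably in part as a direct source. The quarter is the effect of losing one allele, and it should not be reported as the enzyme's share, or simply doubled to obtain one. Estimating that share would require measuring residual enzyme activity and comparing the genotypes at matched NAD(P)H reduction.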